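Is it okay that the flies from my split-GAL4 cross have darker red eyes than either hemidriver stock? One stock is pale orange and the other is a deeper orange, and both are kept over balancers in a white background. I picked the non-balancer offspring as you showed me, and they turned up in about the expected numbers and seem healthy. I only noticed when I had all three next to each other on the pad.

Darker eyes are just what you'd expect. Each hemidriver carries a mini-white marker that restores some pigment in a white background, with the amount depending largely on where it is inserted, hence the two shades of orange. Your balanced parents each have one copy, while the non-balancer offspring have both, so the pigment adds up to a deeper red.

Healthy flies in the expected numbers fit with that, so go ahead and use them. The colour is a handy second check when sorting, but it also deepens with age and can differ between the sexes, so keep using the balancer markers as your main guide.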